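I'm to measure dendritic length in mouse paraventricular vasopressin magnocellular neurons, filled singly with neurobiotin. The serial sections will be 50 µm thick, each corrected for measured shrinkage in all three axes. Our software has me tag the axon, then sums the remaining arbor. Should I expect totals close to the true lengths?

Shrinkage is the obvious concern, but the section-by-section correction covers it. What bothers me is that my quantity is defined by subtraction. A category meaning "everything else" absorbs whatever nobody anticipated. Here a second axon would be scored as dendrite, making the total too high and concealing a projection.

In rats, these neurons can give off two to four axon-like processes from the soma and proximal dendrites. I can't assume that mice match, so overestimation is a suspicion to test.

I'll list every origin at 100× and follow each process to its end before tagging it, searching beyond myelinated tracts where label may drop out and return. Long travel at constant diameter or extensive branching into thin beaded strings will count as axon-like, but beads alone won't. Independent axon-like processes, collaterals and ambiguous beaded twigs get separate tallies. Then I'll calculate dendritic length with and without the ambiguous ones. Comparing those figures with the software's default should show whether it has been counting axons as dendrites.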